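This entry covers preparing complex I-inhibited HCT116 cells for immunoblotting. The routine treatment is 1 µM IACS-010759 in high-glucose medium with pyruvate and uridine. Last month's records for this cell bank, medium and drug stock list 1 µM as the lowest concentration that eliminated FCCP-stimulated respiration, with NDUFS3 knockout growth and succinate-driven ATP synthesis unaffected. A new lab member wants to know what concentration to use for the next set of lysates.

Respiration readings at a given dose reflect how much drug enters a particular cell and how well it binds that cell's complex I. A concentration borrowed from another line or species can therefore leave considerable activity, and such a move calls for a fresh titration of uncoupled respiration and a knockout check. Here, the records come from the same cells, medium and stock. Nothing is being transferred, so use 1 µM as usual.

1. Seed cells from the recorded bank in the routine medium, because those are the conditions under which the dose was established.
2. Dilute the stock to 1 mM in DMSO and add it at 1:1,000. This delivers 1 µM with 0.1% solvent.
3. Give control wells 0.1% DMSO, so that solvent effects are shared between groups.
4. Harvest both groups together and load equal protein, because treated cultures should grow more slowly, with little cell death.
5. Record the passage and stock lot, so that the blots can be linked to the existing dose records. No further titration is needed.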